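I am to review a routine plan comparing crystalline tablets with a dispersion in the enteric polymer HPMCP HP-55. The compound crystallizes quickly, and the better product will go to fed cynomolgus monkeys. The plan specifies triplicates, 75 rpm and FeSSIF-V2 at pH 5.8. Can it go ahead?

I notice that two quite different preparations get one stock condition. Whichever is nearer its optimum will benefit, perhaps misleadingly. A shortened receptor similarly looks hard to rescue in fusion assays timed for the intact one, probably because it assembles more slowly.

My stock condition is pH. With HPMCAS-HF, good release at 5.8 can disguise failure at 5.0–5.5, which fed monkeys reportedly reach, and drug probably crystallizes while waiting. HP-55 dissolves at lower pH, so I can only suspect that we would overrate it.

I'll ask for both products at pH 5.0, 5.5, 5.8 and 6.0 for five hours, with diffraction of the residues. Supersaturation throughout would reassure me. If acidic release stalls at crystalline solubility and the matrix contains crystals, I'll flag possible low, very late exposure.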